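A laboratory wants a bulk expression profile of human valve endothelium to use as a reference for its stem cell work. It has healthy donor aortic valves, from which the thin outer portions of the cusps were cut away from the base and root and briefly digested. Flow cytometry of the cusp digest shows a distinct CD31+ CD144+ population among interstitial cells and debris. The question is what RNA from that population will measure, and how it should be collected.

Begin with the way a bulk measurement is formed.

1. Each collected cell contributes RNA to one pool. If cells contain similar amounts, a gene's measured level is its average across those cells.

2. A CD31+ CD144+ gate admits both endocardial cells, including valve endothelium, and cells that line blood vessels. Call their expression levels E and V, and let f be the vascular fraction. The measurement is M ≈ (1 − f)E + fV.

3. Dividing by the desired quantity gives M/E ≈ 1 + f(V/E − 1). A bias therefore requires both a difference between the subtypes and some vascular cells in the tube.

4. In iPSC valve differentiations, both conditions are commonly met. If f were 0.2 and V/E were 10, the gene would read 2.8 times its endocardial level. The remedy there is to reduce f by sorting live CD144+ LEPR+ CLDN5− cells, since LEPR favours endocardium and CLDN5 marks vessels. NPR3 cannot replace LEPR, because valve endothelium lacks it.

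5. Now determine f for this material. The thin outer portions of healthy aortic cusps are avascular. The base and root, which can carry small vessels, were left out of the digest. Its endothelial cells therefore come from the cusp surfaces, and f is effectively zero.

6. Substituting f = 0 gives M ≈ E. The usual gate measures valve endothelium directly, and further subtype gates would only lose scarce cells.

The collection procedure follows from this result. Filter the digest and stain it for viability, CD31 and CD144. Set the boundaries with fluorescence-minus-one controls, gate live singlets, and collect all double-positive cells into lysis buffer. Extract the RNA, check its integrity, and confirm that CDH5 is enriched relative to the unsorted digest. Then sequence each donor separately and analyse the profiles in the ordinary way.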